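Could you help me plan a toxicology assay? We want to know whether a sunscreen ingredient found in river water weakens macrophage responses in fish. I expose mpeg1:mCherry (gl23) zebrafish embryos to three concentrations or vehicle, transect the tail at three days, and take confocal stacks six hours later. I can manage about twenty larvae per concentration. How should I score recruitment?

The usual score is the number of red cells at the cut, but gl23 also labels some neutrophils. An ingredient that suppresses only neutrophils could therefore be reported as harmful to macrophages.

The change that matters most comes before exposure. Cross your fish to the neutrophil line mpx:GFP (i114), and use offspring carrying both reporters. Image both channels through the whole tail, with single-transgenic siblings to set thresholds and check bleed-through.

Count from the end of the caudal vascular loop to the cut, slice by slice. Red-only cells are macrophages, including those with green inclusions. Cells filled evenly by both colors belong with the green-only cells as neutrophils. Compare each population across concentrations, using one count per larva.

Expect roughly one labeled cell in seven to carry both colors at six hours, enough to inflate a macrophage count by about a third. That estimate rests on limited evidence, so record the fraction at every concentration. Confirm any important macrophage deficit with a csf1r reporter, leaving out the pigment cells it labels.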